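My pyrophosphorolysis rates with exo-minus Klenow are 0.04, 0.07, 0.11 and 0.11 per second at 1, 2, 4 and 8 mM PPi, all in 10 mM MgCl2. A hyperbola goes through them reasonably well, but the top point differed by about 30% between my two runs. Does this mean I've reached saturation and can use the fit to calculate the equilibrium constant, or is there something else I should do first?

Not yet, because the plateau rests on one variable point. Magnesium pyrophosphate precipitates above roughly 5 mM PPi. Chelation also leaves only about 2 mM free Mg2+ at 8 mM, though that may matter little if chemistry isn't rate limiting.

Precipitation takes roughly 30 seconds, so with your 6 second half-life you can probably outrun it. Time the clouding of a mock 8 mM reaction, since a later pellet doesn't invalidate early points. Then repeat 2, 4, 6 and 8 mM in triplicate, sampling before it clouds. Keep Mg2+ with the enzyme and DNA, adding fresh PPi only at the start. Repeat 8 mM with extra Mg2+ to test for depletion. A reproducible plateau from single exponentials, unchanged by extra Mg2+, supports saturation.

If precipitation comes too soon, use the initial slope from 0.1 to 1 mM PPi. Dividing forward kpol/Kd by that slope estimates the overall equilibrium constant without needing saturation, provided the conditions and DNA sequence match.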